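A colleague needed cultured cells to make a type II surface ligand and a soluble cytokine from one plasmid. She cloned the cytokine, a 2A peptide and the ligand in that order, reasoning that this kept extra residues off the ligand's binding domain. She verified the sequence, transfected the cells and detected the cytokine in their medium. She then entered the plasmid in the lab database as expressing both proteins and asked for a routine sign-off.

The entry is premature, because only secretion has been shown. In this arrangement, a type II ligand can be nearly missing from the surface while cytokine output appears ordinary. The safer default is ligand, 2A, cytokine, since losing display matters more than carrying a short extracellular remnant. Support for that rule comes from just one protein pair, so she should build the ligand-first version and compare both with separate plasmids at equal total DNA. Sign-off should require flow cytometry on intact cells as well as the cytokine assay.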